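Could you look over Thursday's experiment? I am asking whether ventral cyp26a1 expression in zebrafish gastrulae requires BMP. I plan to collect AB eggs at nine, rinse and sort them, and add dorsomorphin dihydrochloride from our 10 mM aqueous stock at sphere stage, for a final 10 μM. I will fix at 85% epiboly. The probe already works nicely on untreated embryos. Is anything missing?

Add one step at noon: remove the chorions from both treated and control embryos. Your treatment reportedly dorsalizes much less when they stay on, so persistent cyp26a1 could falsely suggest independence from BMP.

Swirl the eggs in 0.5 mg/mL pronase just until the first chorions collapse, then rinse three times with E3. Keep the embryos under liquid in dishes thinly lined with 1% agarose, moving them with a wide, fire-polished pipette. At sphere, place about 30 in 5 mL of E3 with 5 μL of stock, or water for controls. Hold them at 28°C in darkness and fix as planned.

Look for loss of the ventral domain, scoring it separately from the margin and anterior neurectoderm. Overall dorsalization should be moderate. If it is faint, confirm that the chorions came off before dosing, and only then consider a higher concentration.

This advice rests on an unquantified observation from a single laboratory. You can check it on Thursday by also giving drug or water to intact siblings.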